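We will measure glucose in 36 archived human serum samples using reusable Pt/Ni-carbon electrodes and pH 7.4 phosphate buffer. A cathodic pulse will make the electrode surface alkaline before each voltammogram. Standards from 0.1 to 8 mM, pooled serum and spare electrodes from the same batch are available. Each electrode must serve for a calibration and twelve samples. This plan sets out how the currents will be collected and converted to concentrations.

The key provision is a mildly negative hold after every scan, without which later samples will read low. Platinum mainly supplies hydroxide, while NiOOH oxidizes glucose, and the resulting gluconate probably stays bound to oxidized nickel. We will not borrow oxidative cleaning from platinum practice, since even 0 to +0.2 V worsens reuse. The alkalizing pulse does not prevent the decline either, possibly because it drives further reactions of the adsorbed product, so the hold must precede the next pulse.

1. Every measurement will follow one unstirred cycle, with potentials versus Ag/AgCl. We will apply −0.9 V for 20 s, immediately scan from 0 to +0.8 V and back at 50 mV/s, hold −0.2 V for 60 s in the same solution, and then replace the solution.

2. Each electrode will first receive five cycles in fresh buffer. The background should shrink and the nickel peaks should sharpen.

3. Because the hold setting rests on limited evidence, we will repeat the 8 mM standard on separate electrodes with no hold and with holds at −0.1, −0.2 and −0.3 V. We will adopt whichever drifts least, inspecting raw currents because a ratio can conceal lost sites.

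4. We will calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose consumes NiOOH, so the reduction peak keeps shrinking after the oxidation current saturates. This widens the range but raises the detection limit roughly fivefold. We will establish the linear ranges and detection limit on our own electrodes, fitting high standards separately if needed.

5. Serum will be diluted fivefold in buffer and the results multiplied by five. Undiluted serum can read severalfold low, even with stronger pretreatment.

6. Before reporting concentrations, we will confirm that blanks return to baseline and that glucose spiked into pooled serum is recovered.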